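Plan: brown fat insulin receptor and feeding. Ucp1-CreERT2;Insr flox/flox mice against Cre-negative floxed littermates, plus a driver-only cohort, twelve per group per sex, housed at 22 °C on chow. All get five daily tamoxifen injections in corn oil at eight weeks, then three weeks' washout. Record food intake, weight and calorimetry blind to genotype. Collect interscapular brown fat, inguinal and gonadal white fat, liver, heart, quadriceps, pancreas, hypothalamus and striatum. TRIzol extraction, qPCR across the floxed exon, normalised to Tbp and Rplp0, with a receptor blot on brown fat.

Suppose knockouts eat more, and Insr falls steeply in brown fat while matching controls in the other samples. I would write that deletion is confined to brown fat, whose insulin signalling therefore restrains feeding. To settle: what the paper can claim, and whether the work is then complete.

Two claims are involved here: that the receptor is lost from brown fat, and that it is lost nowhere else that matters. The first would be well supported by qPCR and the blot. Tamoxifen can disturb feeding and fat mass, but every group receives it and three weeks allows substantial recovery. The driver-only cohort covers effects of Cre itself. Housing at 22 °C keeps brown fat active, which limits generalisation to warmer conditions without invalidating the comparison.

The second claim depends on what a homogenate can resolve. Feeding is controlled by small neuronal populations, while Insr is expressed widely in neurons, glia and vessels. If roughly two percent of hypothalamic Insr transcript came from cells that recombined, complete deletion in them would lower the total by only two percent. That is about 0.03 of a qPCR cycle, against ordinary variation of roughly 0.2 cycles or more. Matching values would therefore be expected whether or not a few thousand influential neurons had lost the receptor.

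This matters because Ucp1-driven Cre activity can occur outside fat, including in the hypothalamus, and reduced neuronal insulin signalling is a plausible cause of overeating. An inducible driver avoids recombination from developmental expression, which lowers the risk, but tamoxifen reaches the brain and adult expression remains possible. The driver-only mice cannot reveal this, because they have no floxed receptor to lose.

As it stands, the paper can claim that induced deletion with this driver increases feeding and strongly reduces brown fat Insr, with no bulk reduction detected in the other sampled tissues. Before claiming confinement, one addition is needed: cross the driver to a sensitive Cre reporter, give identical tamoxifen, and examine brain sections cell by cell, particularly in the hypothalamus and brainstem. Absent labelling would considerably strengthen the brown fat interpretation, whereas labelled neurons would leave the responsible site unresolved. The assay's blind spot is almost certain, although neuronal deletion itself is only a credible risk.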